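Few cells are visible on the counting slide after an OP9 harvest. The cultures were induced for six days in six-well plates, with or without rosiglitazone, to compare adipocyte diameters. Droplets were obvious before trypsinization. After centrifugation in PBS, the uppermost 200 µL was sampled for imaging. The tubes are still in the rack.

**Likely cause:** The adipocytes are in the pellet. At this age, expect OP9 of all stages there, approximately 7–40 µm, including numerous cells above 35 µm. Surface collection can suit mouse ear mesenchymal, human marrow stromal or C3H10T1/2 cultures, but cultures differ for unknown reasons.

**Remedy:**

1. Discard nothing. Resuspend the pellet gently and check it, the supernatant and the surface sample for nucleated, droplet-filled cells.
2. Harvest a spare well, reserving a mixed aliquot before spinning gently. Compare its counts and diameters with the resulting pellet's, since evidence for pelleting is qualitative and does not guarantee full recovery.
3. If cells over 30 µm are depleted, recheck the upper fractions. Suspect rupture if you see free lipid.
4. Grade maturity on size and droplet form together.

**If purification is needed:** Recover and wash a floating layer when one develops. Otherwise, or for defined sizes, pass the cells through a calibrated micropillar size separator. Avoid conventional fluorescence sorting, which at 20 psi can eliminate virtually all OP9 cells over 30 µm.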